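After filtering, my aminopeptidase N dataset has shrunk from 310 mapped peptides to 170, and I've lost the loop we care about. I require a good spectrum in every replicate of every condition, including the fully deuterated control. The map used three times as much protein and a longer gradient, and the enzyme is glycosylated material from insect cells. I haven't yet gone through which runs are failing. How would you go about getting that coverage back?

I'd start by finding which runs fail, because your filter lets one poor run veto a peptide, and much of the coverage may already be in your data. Export a pass/fail grid of peptides against runs, then inspect the raw loop spectra. Keeping 170 of 310 from a more generous map is not unusual, so concentrate on the loop.

The pattern should point to the fix:

- If failures cluster in the fully deuterated control, my first bet, drop that requirement. Differences between conditions don't need back-exchange correction, so report those peptides as relative uptake. Remake the control with gentler heating if you need absolute values.
- If one or two injections fail broadly, exclude or repeat them. For scattered failures, require three good replicates where available, or two of three flagged as lower confidence, per condition and time point. Apply the rule throughout, before looking at differences.
- If peptides are weak or overlapped even in undeuterated runs, the map was too optimistic. Check retention time transfer between gradients and try other charge states. Then inject undeuterated protein at normal and triple load on the HDX gradient. Recovery at triple load means you need more protein, while persistent overlap calls for ion mobility or a few extra gradient minutes.
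- If the loop fails in just one condition or at long times, look for broad or bimodal envelopes, which could be real behavior that the software rejects.

Also check the loop for an N-glycosylation site. Insect glycans split the signal among glycoforms, and your map may have found only a minor unoccupied form. Search again with paucimannose glycans, with and without core fucose, and follow the strongest glycoform.

If the loop still needs new data, tune digestion on undeuterated protein first, trying about 2 M guanidinium chloride and 100 to 200 mM TCEP after quenching, or a nepenthesin II column. PNGase A or Rc after the quench is the fallback for a glycan problem. Two or three reliable overlapping peptides are enough.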